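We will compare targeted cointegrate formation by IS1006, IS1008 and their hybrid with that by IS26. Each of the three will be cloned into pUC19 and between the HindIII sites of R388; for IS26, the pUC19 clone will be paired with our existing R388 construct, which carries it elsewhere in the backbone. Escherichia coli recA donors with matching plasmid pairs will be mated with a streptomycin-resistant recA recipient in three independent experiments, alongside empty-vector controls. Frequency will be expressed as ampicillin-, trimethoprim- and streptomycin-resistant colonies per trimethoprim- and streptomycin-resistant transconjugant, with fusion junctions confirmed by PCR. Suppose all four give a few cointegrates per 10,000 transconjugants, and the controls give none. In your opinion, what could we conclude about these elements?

We could conclude that IS1006, IS1008 and their hybrid are all active in targeted cointegrate formation, at frequencies broadly comparable to that of IS26 in this assay. The hybrid has evidently retained a functional transposase and ends that it can use.

The design supports that reading. pUC19 cannot transfer by itself, so its ampicillin resistance should reach the recipient when it has fused with R388. Using recA strains effectively excludes ordinary homologous recombination between the matching copies, the empty-vector controls show that background transfer is below detection, and junction PCR confirms that the plasmids fused at the elements. Dividing by the number of R388 transconjugants corrects for differences in mating efficiency.

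The one asymmetry is that IS26 sits at a different position in R388. Neighbouring transcription or local DNA topology could shift its frequency somewhat, and that would matter if we were attributing a small difference to the elements themselves. Here, however, all four give a few cointegrates per 10,000. For position to be concealing a large difference, it would have to exert a large effect that also happened to bring IS26 into line with the other three. That is unlikely, particularly since the reaction takes place at the ends of the element, and each pair has the same high-copy pUC19 backbone as its partner. The three relatives also share one insertion site, so their comparison with each other is unaffected, and the evidence that each is active does not depend on the IS26 construct at all.

I see no need to rebuild that construct. Report each frequency with its spread across the three experiments, state the insertion sites in the methods, and describe the four elements as forming targeted cointegrates with similar efficiency.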